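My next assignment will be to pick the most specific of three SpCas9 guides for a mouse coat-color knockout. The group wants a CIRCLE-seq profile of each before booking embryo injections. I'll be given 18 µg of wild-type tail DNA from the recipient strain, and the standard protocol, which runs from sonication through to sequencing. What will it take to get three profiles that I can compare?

Three guides at 250 ng each means 750 ng of circles. By sonication, I'd have to budget 75 µg and might still come up short. It would be easy to conclude that I need more tails, but the fragmentation step is what I should change. With enzymatic fragmentation by KAPA HyperPlus, a reaction needs as little as about 3.5 µg of tail DNA. That makes 10.5 µg for the guides, or 14 µg with a pilot, which fits.

To be safe, I'll keep the DNA in buffer without EDTA. I'll use a little for a brief time course and pick the digestion that averages 300 bp. Then I'll end-repair, A-tail and attach the uracil-containing stem-loop adapter. Lambda exonuclease and exonuclease I go in next, and afterward USER and T4 polynucleotide kinase. I'll close the fragments with T4 DNA ligase at a DNA concentration of 5 ng/µL and digest linear leftovers with Plasmid-Safe DNase.

The first 3.5 µg goes through alone. If it returns at least 250 ng, I'll prepare the rest. If it doesn't, I'll check the fragment sizes and the ligation, and recalculate each input as 250 ng divided by the fraction I got back.

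Each guide then gets 250 ng of circles in 100 µL of 1× NEB buffer 3, with guide and SpCas9 both at 90 nM. After cutting, I'll A-tail, add the hairpin adapter by ligation, treat with USER and amplify. I'll request about 2 million 150 bp paired-end reads per library, and expect each intended target near the top of its list.

The other hits will only be candidates, so once we have edited mice I'll sequence those amplicons beside wild-type controls, at over 2,000 reads per site, expecting up to about 0.2% background indels in both. For now, I'll order the kit and compare all three guides using the DNA I'm given.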